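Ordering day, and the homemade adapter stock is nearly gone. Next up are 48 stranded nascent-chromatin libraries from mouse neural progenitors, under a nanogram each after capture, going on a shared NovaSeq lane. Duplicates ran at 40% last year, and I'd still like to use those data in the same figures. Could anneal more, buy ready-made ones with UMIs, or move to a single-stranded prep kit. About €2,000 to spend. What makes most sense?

Buy ready-made adapters with UMIs and unique dual indexes, and keep the rest of your prep unchanged. UMIs distinguish PCR copies from independent fragments with identical ends, dual indexes let you discard hopped reads on the shared lane, and keeping the ligation chemistry makes last year's data easier to compare.

Choose Y-shaped adapters compatible with TA ligation, such as IDT's xGen UDI-UMI adapters, with at least 48 index pairs. You have about €42 per library, which should cover adapters comfortably, but get a quote including any enzymes and beads you need. Before ordering, check for index clashes and confirm that the facility can run the longer index read these UMIs require. If it can't, choose inline UMIs with dual indexing primers.

UMIs won't restore lost complexity, and much of that 40% may be true duplication. Pilot two or three samples, matching adapter concentration to the DNA present at ligation, which is much more than your final yield if you ligate before capture. Use low-bind tubes, set PCR cycles by qPCR, and remove dimers before pooling, since they cluster efficiently on a NovaSeq. If duplication stays high, more starting cells will help more than deeper sequencing.

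Annealing more makes sense only if enzymes will consume the budget and your current design already supports unique dual indexes. A single-stranded kit is better if the DNA is already denatured at ligation, or the pilot yields too few unique molecules. However, 48 reactions could take most or all of your money, and the different biases would complicate comparison.

For shared figures, deduplicate both years by coordinates alone and downsample to similar unique depth, then use the UMIs to check how much real signal that removes from the new set. The xGen UDI-UMI adapters may read the nascent strand's complement, swapping leading and lagging relative to last year. Include one or two of last year's conditions with a known strand bias, ideally from leftover material, to confirm strand orientation and measure the batch effect. Save the last of your homemade adapters for that comparison. If the new profiles are mirrored, multiply their partition scores by −1 once, giving (reverse − forward)/(reverse + forward).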